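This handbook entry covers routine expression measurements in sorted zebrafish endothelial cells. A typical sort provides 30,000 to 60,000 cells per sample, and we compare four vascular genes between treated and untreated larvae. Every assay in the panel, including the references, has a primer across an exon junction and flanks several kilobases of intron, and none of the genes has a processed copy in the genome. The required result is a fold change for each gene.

1. Confirm that you are using the listed panel. Residual genomic DNA inflates expression when primers can amplify it, as with single-exon targets or processed pseudogenes. Such work calls for a removal pilot using no-RT qPCR against an ordinary gene and a multicopy repeat, since even a bundled DNase can leave DNA behind. This panel requires spliced templates, which the genome does not supply, so proceed without that pilot.

2. Sort directly into lysis buffer. This protects the RNA and avoids losing cells during pelleting.

3. Keep the sorted volume at or below the buffer volume so that the buffer stays effective. The maximum cell number is the buffer volume divided by the measured volume per sorted cell. At 4.8 nL per cell, 350 µL accepts about 73,000 cells. Use more buffer if your sorter delivers larger volumes.

4. Extract with RNeasy Plus Micro according to its instructions. Do not add an extra digest, because removing the last traces of DNA would not change what these assays report.

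5. Check yield and integrity by high-sensitivity capillary electrophoresis, which suits these dilute samples. Aim for an integrity score of at least 8.

6. Assay both ends of one transcript in oligo-dT-primed cDNA, using assays that are also specific for spliced templates. Integrity scores mainly describe ribosomal RNA, so this gives a separate check on mRNA. Expect Cq(5′) − Cq(3′) to be around one cycle or less, depending on the assay.

7. Reverse transcribe equal amounts of RNA and run the panel with the usual negative controls, which reveal contaminated reagents or carried-over PCR product.

8. Subtract the mean reference Cq from each target Cq, then subtract the untreated group's mean difference to obtain ΔΔCq. With efficiencies near 100%, report the fold change as 2^(−ΔΔCq). Treat independent pools of larvae as replicates, because repeated wells capture only technical variation.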